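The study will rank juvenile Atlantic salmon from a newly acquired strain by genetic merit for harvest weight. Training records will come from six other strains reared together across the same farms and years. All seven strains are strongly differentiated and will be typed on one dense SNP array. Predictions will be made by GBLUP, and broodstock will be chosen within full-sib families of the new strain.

**Rationale.** Routine practice would fit strain or principal components as fixed effects and validate on random folds. In densely genotyped, strongly structured switchgrass, such terms damage rankings within populations missing from training. A factor typically reduces accuracy by about 0.05, while components usually have little effect but occasionally reduce it by as much as 0.4. Random folds fail to expose this. Whether salmon behave likewise is unknown, and results vary across laboratories, so we will test the choice in our own fish.

**Phenotypes.** Weights will be adjusted for farm and year, which the shared rearing allows without erasing genetic differences. They will not be centred by strain, as this would largely reproduce a strain factor.

**Primary model.** We will fit y = 1μ + Zg + e, where y holds adjusted weights, μ is the sole fixed effect, Z links records to fish, and e is residual error. Genetic values g will have covariance proportional to a genomic relationship matrix spanning all seven strains.

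**Comparison models.** One will add a fixed strain factor. The other will add four components computed with target fish included.

**Validation.** Each phenotyped strain will be removed from training in turn, and all models will predict the same fish. Accuracy will be the correlation of predictions with adjusted weights within families, averaged for each strain. This matters because any intercept-only advantage might merely reflect better ordering of ancestry subgroups, which offers little among siblings. Families will be bootstrapped to give paired intervals for model differences.

**Interpretation.** We will report the average and the largest loss, as evidence about harm and not its mechanism. Wide intervals or uniformly negligible accuracy will count as inconclusive. Ties will not be taken to show that structure terms are safe in the seventh strain, where any model may predict poorly.

**Decision rule.** A structure model will be adopted only if it is consistently superior. Otherwise, broodstock will be chosen on genetic values from the primary model.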